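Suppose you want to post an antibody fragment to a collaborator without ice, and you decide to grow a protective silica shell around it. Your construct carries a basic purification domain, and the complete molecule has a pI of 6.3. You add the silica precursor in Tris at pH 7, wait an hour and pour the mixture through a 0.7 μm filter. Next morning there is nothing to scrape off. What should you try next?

Many of you will suggest magnesium. You may well get precipitate, with most of your protein still in the liquid. Look at that overall pI. A near-neutral protein probably attracts negative silica too weakly, whatever basic domain it carries.

So replace the Tris entirely with 50 mM glycine at pH 7.4, without additives, and capture can become almost complete. Watch the pH, because glycine hardly buffers there. Few proteins have been tried this way, so begin with a millilitre, spin it, wash the pellet, and subtract the protein in both liquids from what you added.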